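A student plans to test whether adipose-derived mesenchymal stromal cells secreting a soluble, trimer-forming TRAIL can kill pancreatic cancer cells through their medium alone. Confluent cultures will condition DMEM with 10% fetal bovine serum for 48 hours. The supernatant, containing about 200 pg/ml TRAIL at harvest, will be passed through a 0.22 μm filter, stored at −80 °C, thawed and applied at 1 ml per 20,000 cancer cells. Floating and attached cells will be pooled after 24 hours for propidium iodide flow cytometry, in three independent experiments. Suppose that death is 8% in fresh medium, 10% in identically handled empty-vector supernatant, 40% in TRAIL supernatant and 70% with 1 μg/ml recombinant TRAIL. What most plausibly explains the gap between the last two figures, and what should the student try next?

Let's put both doses in the same units. The supernatant has 0.2 ng/ml TRAIL and the recombinant control has 1,000 ng/ml, a 5,000-fold difference. Subtracting their backgrounds, we get 30 and 62 percentage points of extra death.

Could handling have cost us activity? Freezing can damage TRAIL trimers, and filters and tubes can adsorb dilute protein. But 10% serum supplies milligrams per millilitre of protective carrier, so losses from one filtration and one thaw should be modest. Even losing half would be small beside the dose difference. Could spent medium be doing the killing? Empty-vector supernatant gives 10% death against 8% in fresh medium, so it contributes little alone.

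We can most plausibly attribute the gap to dose, with the secreted TRAIL clearly active at a low concentration. Next we should titrate recombinant TRAIL in empty-vector supernatant from below 200 pg/ml to 1 μg/ml, alongside diluted and ultrafiltration-concentrated TRAIL supernatant, with matched controls and ELISA measurements of the applied doses. We expect concentration to increase killing towards a plateau, and the trimer-forming version may well outperform the recombinant protein at equal doses. A neutralising antibody would confirm that the killing depends on TRAIL.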